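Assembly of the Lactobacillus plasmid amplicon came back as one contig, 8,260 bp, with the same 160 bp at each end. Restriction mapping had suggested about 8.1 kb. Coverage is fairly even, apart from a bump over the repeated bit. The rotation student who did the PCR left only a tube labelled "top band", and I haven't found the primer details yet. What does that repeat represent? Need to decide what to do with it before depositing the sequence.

The repeat is almost certainly one stretch of a circular plasmid represented twice. Subtracting one copy from 8,260 bp leaves 8,100 bp, matching the restriction map, although the map alone is unlikely to resolve 160 bp. I should deposit a circular sequence with one copy, once I have checked the join.

My best bet is that the primers face each other across those 160 bp. A long-range polymerase such as PrimeSTAR GXL can then give both a short product and one that includes a full lap of the plasmid, with the target at each end. That would explain "top band", and either the duplicate or some carried-over short product would raise coverage. The next possibility is an overlap left by the assembler, which needs the same trim. A real tandem repeat in the plasmid is less likely, but is the one case where trimming would be wrong.

The raw reads are the quickest check. If they start and stop sharply at the contig ends, and any full-length reads carry both copies, the duplication is in the amplicon. The outermost 20 to 25 bases at each end are then probably the primers themselves, which can hide real differences. Each site also occurs internally, so I'll trim the terminal primer sequence and call those bases from reads extending past each primer's 5′ end. If reads instead run across the join with only one copy, the assembler probably added it.

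To settle what the plasmid itself contains, I'll design primers in unique sequence about 200 bp either side of the join, amplify from the original plasmid prep or strain, and Sanger sequence the product. One copy gives about 560 bp and two give about 720 bp. This also checks the bases under the student's primers, so I don't need to find their details. If only the tube survives, I'll need to state that the closure is inferred.

Assuming one copy, I'll trim, circularise, rotate the start to just before the rep gene and remap the reads, looking for even coverage outside the overlap and intact reading frames across the join. A final comparison of predicted and observed restriction fragments should leave it ready to deposit.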